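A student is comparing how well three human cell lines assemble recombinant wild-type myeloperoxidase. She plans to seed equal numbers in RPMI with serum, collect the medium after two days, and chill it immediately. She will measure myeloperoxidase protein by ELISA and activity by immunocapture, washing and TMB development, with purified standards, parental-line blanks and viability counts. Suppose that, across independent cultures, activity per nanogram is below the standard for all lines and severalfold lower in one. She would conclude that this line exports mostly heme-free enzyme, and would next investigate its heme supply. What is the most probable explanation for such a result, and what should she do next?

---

Does low activity per nanogram mean that heme was never inserted? Not necessarily. The ELISA can count both enzyme that never worked and enzyme that has stopped working. Could a serum inhibitor such as ceruloplasmin explain it? Washing should remove much of that, and all lines share the serum. Could it be unprocessed precursor? Secreted promyeloperoxidase is active if it carries heme. Leakage of immature protein from dead cells should show in the viability counts.

Is the medium just a place where the enzyme waits? I doubt it. RPMI supplies abundant chloride, a substrate. Cells release hydrogen peroxide, and medium components such as riboflavin can generate more. Standard RPMI also lacks pyruvate, which would scavenge it. So the enzyme can turn over at 37°C for up to two days. Peroxide and the resulting hypochlorous acid can destroy its heme while leaving protein that antibodies recognize. Serum should absorb some oxidant, but may not protect the active site.

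Would that fit the pattern? Yes. Every line would fall below a standard that never sat in culture. The line that makes the most peroxide, or clears the least, would reproducibly look worst. Do her controls catch this? No. Parental blanks contain no recombinant enzyme to damage, and chilling comes too late.

I think inactivation after secretion is the most probable explanation, though poor heme loading remains possible. Before studying heme supply, she should incubate purified myeloperoxidase on each parental line for two days, with and without catalase. A loss of specific activity that catalase prevents would support this reading. She should then repeat the comparison with a collection of a few hours in catalase, which the capture wash will remove. Only a deficit that persists there would point to assembly.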